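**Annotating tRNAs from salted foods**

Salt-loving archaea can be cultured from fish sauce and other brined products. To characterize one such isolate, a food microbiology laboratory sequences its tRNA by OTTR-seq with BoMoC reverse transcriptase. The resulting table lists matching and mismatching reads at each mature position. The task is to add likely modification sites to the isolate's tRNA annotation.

Read each mismatch rate in light of its reference base. Given adjusted p < 0.05, a high-confidence annotation requires more than 5% at A or U, but more than 10% at G or C. A significant G at 7% thus remains a moderate-confidence candidate.

One shared 5% limit overcalls because G/C background often exceeds it. Statistics cannot compensate, since ample reads make noisy positions significant even against base-matched backgrounds. Both limits are provisional for a new isolate, so confirm that most presumably unmodified positions of each base fall beneath them.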